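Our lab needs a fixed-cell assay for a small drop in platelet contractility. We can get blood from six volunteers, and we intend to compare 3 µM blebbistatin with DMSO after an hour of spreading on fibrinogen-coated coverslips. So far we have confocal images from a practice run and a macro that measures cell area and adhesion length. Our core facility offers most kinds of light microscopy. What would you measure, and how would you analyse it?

Measure how tightly the adhesions and bundles are packed. At this dose, expect a substantial loss of force with little change in your macro's outputs, apparently because little myosin activity is needed to build a normal-looking platelet. Even sharper images of adhesion length will add little.

1. Stain and image each volunteer's two conditions together, with identical settings. Choose regions blind in roughly 20 to 50 cells per condition.

2. Image phalloidin by STED with pixels of about 20 nm. Draw profiles perpendicular to bundles, subtract background, and divide integrated intensity by full width at half maximum. Treatment should lower this ratio.

3. Co-stain myosin IIA for STED, segment clusters with one threshold, and take the median cluster intensity per cell. Treated clusters should be dimmer.

4. On separate coverslips, image vinculin by STORM with Alexa Fluor 647, applying the same blinking correction throughout. Run DBSCAN inside adhesions, starting at a 17 nm radius and a minimum of 15 points. Check these against localisation precision and background in controls, fix them, and confirm that nearby values give the same conclusion.

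5. Report clusters per adhesion area, cluster area, localisations per cluster, and density as localisations divided by cluster area. Look for larger, sparser clusters, remembering that localisations are not molecule counts.

6. Keep adhesion length, actin alignment and spread area as controls that should barely move. Ragged outlines, lost alignment or extra actin nodules suggest stronger inhibition than you intended.

7. Average within cells, summarise each volunteer by condition, and compare the paired summaries.

8. Confirm the drop in force on micropost arrays, since packing only indicates it indirectly.

The evidence for these changes is narrow, so use a pilot to estimate effect sizes and donor variability before settling on six volunteers. Validate separately before applying the assay to inherited disorders or other coatings.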